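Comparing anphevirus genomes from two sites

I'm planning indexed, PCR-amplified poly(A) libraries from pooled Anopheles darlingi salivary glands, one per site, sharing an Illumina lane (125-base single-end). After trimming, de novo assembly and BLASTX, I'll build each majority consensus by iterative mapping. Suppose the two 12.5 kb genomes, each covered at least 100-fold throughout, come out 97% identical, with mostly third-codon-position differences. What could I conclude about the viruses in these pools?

Let's imagine we report two distinct viral variants and turn out to be wrong, despite good coverage and clean assemblies. Working backwards, the step those checks cannot see is the shared lane, where index misassignment could put one site's reads into the other's library.

How much would we need? To change a majority base, stray reads must outnumber the resident ones. Misassignment typically runs at roughly a couple of percent or less, so that requires an enormous imbalance in viral abundance. More decisively, leakage would give us a copy of the other genome. We have about 375 differences across 12.5 kb, and leakage between these two libraries would erase differences. It could matter for rare shared alleles, but it does not explain our two consensuses.

Could PCR, sequencing or mapping errors have made the differences? At 100-fold coverage, an error would have to dominate its position, and we would need hundreds of those. A PCR jackpot might supply the odd one, but errors have no reason to favour third codon positions. That pattern is what we expect from real divergence with selection preserving the proteins.

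Then we should remember that each library is a pool. A consensus can hide minor strains or blend comparably abundant ones, so it need not match any single mosquito's virus. That limits claims about haplotypes, but the pools still differ in their predominant alleles.

So we can conclude that both pools contain closely related but distinct variants of what is very likely the same anphevirus species, with mostly synonymous divergence consistent with purifying selection, which translation will readily confirm. With one pool per site, we cannot yet say that the variants are geographically restricted or how prevalent they are, and salivary gland RNA alone does not establish transmission by bite.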